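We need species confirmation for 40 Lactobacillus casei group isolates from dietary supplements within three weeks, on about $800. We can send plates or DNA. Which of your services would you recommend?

I'd choose species-specific PCR for L. casei, L. paracasei and L. rhamnosus, with Sanger sequencing of pheS for unclear results. Your budget allows $20 per isolate, so confirm availability, price and turnaround before shipping. If single-read pheS sequencing for all 40 fits, take that instead for stronger evidence.

MALDI-TOF is a cheap screen for rhamnosus and paracasei, but casei and zeae calls need PCR confirmation. With direct spotting on the stock Biotyper 3.1.66 library, L. zeae scoring 1.7 to 2.0 is probably rhamnosus, so request that PCR first. 16S separates this group poorly, and 40 genomes would exceed your budget.

Send DNA from twice-purified colonies, typically 30 µL at 10 to 50 ng/µL, or fresh plates for MALDI. Ask for type strain controls, keep glycerol stocks and ship this week to allow repeats.

Expect many isolates sold as L. casei to be paracasei, which often reflects older naming.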